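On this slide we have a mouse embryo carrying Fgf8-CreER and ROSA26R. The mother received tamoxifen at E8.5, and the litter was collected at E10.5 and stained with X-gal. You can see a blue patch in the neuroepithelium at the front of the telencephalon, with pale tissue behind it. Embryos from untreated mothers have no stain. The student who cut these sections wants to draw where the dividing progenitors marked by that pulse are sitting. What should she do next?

She should draw the blue patch. She photographs serial sections, aligns them by the midline and ventricle, and traces the stained neuroepithelium in several embryos. A proliferation marker will confirm that she is tracing dividing cells. Her legend gives the driver, the reporter and both ages, and explains that a pulse marks cells roughly 12 to 48 hours after dosing.

Now, when would I stop her? I would do so if she let those embryos develop and told me that a pale brain region received no neurons. She would first have to exclude weak or mistimed recombination, and then cross-check with a neuronal reporter, because ROSA26R seems to overlook some neurons of the Fgf8 lineage. That observation is qualitative, its cause is unknown, and labs disagree about how complete the labeling is. Test it yourselves if you face that question.

But look at which cells she is mapping. They are progenitors, and ROSA26R is the appropriate tool for locating them. A Tau-based neuronal reporter would not even show them. Her usual stain does the job.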